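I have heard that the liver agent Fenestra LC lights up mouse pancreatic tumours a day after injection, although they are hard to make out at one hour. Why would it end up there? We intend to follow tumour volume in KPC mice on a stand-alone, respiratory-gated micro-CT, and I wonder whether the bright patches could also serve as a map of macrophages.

The reason for the retention is unknown. Collection in macrophage-rich areas is one possibility, but the agent might instead bind the tumour directly, gather where vessels are leakier, or sit in trapped non-malignant pancreas. You therefore cannot read brightness as macrophages, or even assume it always means cancer. Nor should you count on fibrotic, poorly perfused tumour enhancing.

The timing you describe is established for primary KPC tumours on SARRP cone-beam CT. An hour gives you vessels, whereas a day gives you a patchily bright mass.

As your scanner differs, image a few mice with confirmed tumours, inject intravenously, starting with the supplier's dose, and image again 24 hours later. Tell liver and spleen from tumour by their shape and position. Then scan each excised tumour beside liver, kidney and adjacent tissue.

Once the enhancement matches the tumour and sets it apart from its surroundings, adopt injection the day before imaging. Measure volume from the complete mass, dark patches included, and leave macrophage mapping to histology.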